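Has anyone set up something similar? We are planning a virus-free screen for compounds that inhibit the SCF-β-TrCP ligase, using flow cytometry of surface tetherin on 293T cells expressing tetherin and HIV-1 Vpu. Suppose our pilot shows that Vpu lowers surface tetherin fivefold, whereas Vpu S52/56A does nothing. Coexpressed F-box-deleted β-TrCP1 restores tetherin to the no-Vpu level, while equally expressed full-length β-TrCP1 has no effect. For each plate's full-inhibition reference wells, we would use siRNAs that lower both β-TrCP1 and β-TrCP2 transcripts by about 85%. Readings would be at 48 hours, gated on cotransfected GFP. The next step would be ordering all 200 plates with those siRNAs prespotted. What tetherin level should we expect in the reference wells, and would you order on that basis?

Call surface tetherin without Vpu 100, so your pilot puts Vpu alone at 20. The serine mutant shows that the phosphorylated motif matters, and the full-length control argues against a simple overexpression artifact. However, the F-box deletion can occupy that motif on nearly every Vpu molecule, shutting out endogenous ligase and possibly trafficking adaptors too. Knockdown only makes the ligase scarcer, so it need not give the same rescue, though labs report mixed results on how much Vpu activity survives β-TrCP depletion.

Targeting both paralogs deals with redundancy, and GFP gating should remove most untransfected cells. The larger issue is what the remaining 15% can do. If tetherin removal were directly proportional to ligase abundance, Vpu would be adding four units of removal to one unit of normal turnover. Cutting those four to 0.6 would bring tetherin to only about 63.

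Even that may be generous. The ligase is catalytic, and if cells have it in excess, tetherin will barely move until depletion is nearly complete. Vpu can also hold tetherin inside the cell without degrading it, which could cap recovery however deep the knockdown goes.

Timing pushes the same way. With prespotted siRNA, Vpu may begin working while existing β-TrCP protein is still decaying, and surface tetherin then needs time to refill. At 24 hours I would expect little rescue. By 96 hours depletion might be better, but plasmid dilution and cell-cycle disturbance would intrude. Your 48-hour reading probably falls within the lag.

I would therefore expect about 40% of the no-Vpu level, plausibly 25 to 60%. Calling that full inhibition would compress your assay window and exaggerate the effects of weak compounds.

I would not order the 200 plates on this basis. Run one plate in the exact prespotted format, comparing the siRNAs with nontargeting siRNA, each with and without Vpu, alongside the F-box deletion. Order only if knockdown approaches the no-Vpu level. I am fairly confident it will fall well short, though much less sure of the exact figure.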